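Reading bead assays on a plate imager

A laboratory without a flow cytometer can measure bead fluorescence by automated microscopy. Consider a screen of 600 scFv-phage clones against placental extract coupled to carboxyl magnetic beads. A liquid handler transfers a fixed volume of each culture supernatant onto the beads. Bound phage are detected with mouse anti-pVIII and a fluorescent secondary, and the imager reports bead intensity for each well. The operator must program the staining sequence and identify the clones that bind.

Crude supernatants differ widely in phage concentration, and some phage adhere to beads whatever they display. A conventional program that washes before the primary antibody leaves those particles exposed to plentiful anti-pVIII. A productive nonbinder can then look bright on any detector.

Program the first wash to follow the primary antibody. Free phage are thought to take up surplus antibody and remove it during that wash, while true binders retain enough label for detection.

1. Incubate 40 µL of beads, carrying about 200 ng of protein, with 100 µL of supernatant overnight at 4°C.
2. With no separation or aspiration, dispense anti-pVIII to 1 µg/mL. Shake for one hour at room temperature.
3. Collect the beads, wash once with PBS and stain with secondary at about 4 µg/mL before imaging.
4. Divide intensities by the average for phage lacking scFv, and take ratios of at least two forward for tissue staining.

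The cutoff is arbitrary, and support for this sequence is limited. Validate it on the imager beforehand by running control phage at 10^8 to 10^10/mL, plus a known binder, through both programs. Adopt the one with the flattest, steadiest background.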